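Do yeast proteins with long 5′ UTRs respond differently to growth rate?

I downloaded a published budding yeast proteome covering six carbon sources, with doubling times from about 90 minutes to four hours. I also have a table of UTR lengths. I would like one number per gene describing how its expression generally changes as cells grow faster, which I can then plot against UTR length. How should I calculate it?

The usual answer is to fit a line per gene in that table. However, those slopes carry one laboratory's errors and choice of media. Many would change sign in another study, so your UTR trend could vanish or run backwards.

Gather every wild-type, steady-state yeast dataset spanning at least twofold in growth rate, aiming for dozens of conditions altogether. Match gene identifiers and convert to copy fractions.

Within each dataset, regress ln(fraction) on growth rate for genes detected in at least half the conditions, using three points or more. Fitting separately keeps laboratory offsets from posing as growth effects. From the slopes k and standard errors SE, calculate Σ(k/SE²)/Σ(1/SE²) for genes present in most datasets. Make sure no small study dominates through accidentally tiny errors.

Correlate this with UTR length, and also show sign agreement and each study's own trend. Finally, rebuild everything from about 100 random subsets of conditions at each of several sizes. If the correlation is still strengthening at full size, you are probably underestimating it.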